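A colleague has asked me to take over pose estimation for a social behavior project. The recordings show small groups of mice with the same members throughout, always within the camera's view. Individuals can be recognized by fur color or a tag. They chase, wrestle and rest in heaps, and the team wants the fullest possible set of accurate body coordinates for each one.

The decisive step is to create a single-animal DeepLabCut project (`multianimal=False`) with one body part for each individual and landmark. That makes animals × landmarks parts, such as `blue_left_ear` and `red_left_ear`, with skeleton edges confined to each mouse. The network then has to predict them all, using appearance for identity. Multi-animal mode would shed points while sorting a heap into bodies, and I couldn't label my way out of that.

I'll mark every mouse in each training frame, sample contacts generously, and grow the set by about 200 frames until validation stops improving.

For validation I need unseen, hand-annotated scenes with and without crowding. I'll divide correct points (right individual, right part, close enough) by all annotated points, so omissions count as failures. The evidence is narrow, so I'll score multi-animal mode too.

I'll separate position, part and identity mistakes, flag leaps and distorted bodies, and remove any absences. If wrong coordinates would hurt the team more than gaps, multi-animal mode may still suit them better.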